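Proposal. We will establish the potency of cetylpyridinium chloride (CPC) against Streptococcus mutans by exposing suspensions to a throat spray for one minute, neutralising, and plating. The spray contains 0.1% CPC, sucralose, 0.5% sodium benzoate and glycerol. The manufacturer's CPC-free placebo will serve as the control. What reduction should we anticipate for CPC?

Review. CPC is only ever tested amid a fixed load of other substances. An ingredient in large excess can change how an agent acts while being inert alone, and a placebo won't expose that. Membrane researchers meet this with saline, which leaves lipid vesicles intact yet enables gold nanoparticles to make them leak, possibly by stiffening the membrane.

Here the excess is benzoate, roughly 35 mM to CPC's 3 mM, and I would expect an error in the opposite direction. Against SARS-CoV-2, benzoate reduces CPC's activity, probably by lowering the amount of free surfactant. I suspect that the spray will also undersell CPC against streptococci, but no figure can be carried across.

Since a formulation can be far weaker than its active, please measure the active directly. Add an arm with 0.1% CPC alone and another with 0.5% benzoate restored, matching the spray's pH, organic load and exposure. Antagonism should appear as a smaller log reduction with benzoate, beyond replicate scatter. If both arms kill everything, shorten the exposure. Without these arms, claim a result only for the spray.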